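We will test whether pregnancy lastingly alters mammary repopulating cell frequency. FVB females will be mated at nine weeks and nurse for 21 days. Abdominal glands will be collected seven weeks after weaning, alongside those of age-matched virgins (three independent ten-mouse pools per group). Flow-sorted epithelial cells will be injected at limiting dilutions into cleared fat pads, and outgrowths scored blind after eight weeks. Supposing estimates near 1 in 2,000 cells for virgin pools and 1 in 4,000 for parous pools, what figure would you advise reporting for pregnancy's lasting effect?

Let's start with what limiting dilution needs from the tissue. It works most simply on resting adult glands, where digestion releases a representative sample of epithelium and the cells are healthy enough to engraft. A gland still regressing after lactation would fail those conditions, because dying alveolar cells would pad the count and temporarily depress the frequency.

So we draw the timeline. We mate at nine weeks, reach birth at about twelve, wean at fifteen and harvest at twenty-two. Most alveolar death occurs in the first week after weaning, and remodelling is largely complete by three to four weeks. To halve the frequency by dilution, cells awaiting clearance would have to make up about half of our sorted epithelium at seven weeks. That is implausible, and we can treat these as resting parous glands.

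Next we ask whether parous tissue, with its somewhat different matrix and cell composition, gives up its cells differently. A lower overall yield would not matter, because we inject known numbers. Processing would have to selectively lose half the repopulating activity in parous samples, and we have little reason to expect that from two resting tissues prepared side by side. A lasting shift in the mix of epithelial cells would be part of the effect we are measuring.

We should therefore report a roughly twofold reduction, or about 50%, in repopulating frequency among sorted epithelial cells, from 1 in 2,000 to 1 in 4,000, persisting seven weeks after weaning. We would give the parous-to-virgin ratio of 0.5 with its confidence interval from the limiting-dilution fit, treating the three pools per group as the biological replicates. That figure describes frequency, and converting it to repopulating cells per gland would also require total epithelial cell numbers.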